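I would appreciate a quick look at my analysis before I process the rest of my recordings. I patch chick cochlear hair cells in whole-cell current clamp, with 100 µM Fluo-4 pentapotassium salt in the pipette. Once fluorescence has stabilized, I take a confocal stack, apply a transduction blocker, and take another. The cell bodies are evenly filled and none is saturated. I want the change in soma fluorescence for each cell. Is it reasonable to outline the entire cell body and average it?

Hair cells loaded with AM-ester dyes appear to trap indicator in apical organelles, which stay bright when transduction stops. That is why such cells are measured in their lower half. Your indicator entered through the pipette as a membrane-impermeant salt, so it has no ester form to carry it into organelles, and the even filling agrees with that.

Go ahead and outline the whole soma, leaving out the bundle and pipette. Subtract background, then divide the mean intensity during block by the mean beforehand, keeping the outline and acquisition settings the same.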